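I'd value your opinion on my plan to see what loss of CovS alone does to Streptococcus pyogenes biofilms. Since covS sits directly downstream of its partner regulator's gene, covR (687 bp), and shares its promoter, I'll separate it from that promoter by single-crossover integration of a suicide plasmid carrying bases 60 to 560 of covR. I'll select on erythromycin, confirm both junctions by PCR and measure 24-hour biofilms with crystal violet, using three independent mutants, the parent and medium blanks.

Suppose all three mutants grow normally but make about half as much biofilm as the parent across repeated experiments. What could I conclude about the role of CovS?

If I imagine this result proving misleading despite correct junctions, normal growth and three agreeing mutants, the step I return to is the crossover itself. Those checks show that the plasmid landed as designed, but not that CovR survived.

Bases 60 to 560 are wholly internal to covR, so integration leaves two incomplete copies. The upstream copy keeps the promoter but ends at base 560, losing roughly 42 codons from the C-terminal DNA-binding domain. The downstream copy lacks the promoter, the start codon and about the first 20 codons. I would expect neither to give functional CovR. This follows directly from the design, so all three mutants would share the defect.

I also wonder whether a plasmid promoter could read through into covS. That depends on the vector and its orientation, and RT-qPCR would settle it, but either way CovR is lost. The distinction matters because CovR retains some regulatory activity without CovS, and its loss derepresses many genes, including those for capsule, that could readily shift biofilm twofold.

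I could therefore conclude only that disrupting covR, probably with polar loss of covS expression, halves crystal violet biomass under these conditions. I could assign no specific role to CovS, since losing CovR alone might explain everything. To answer the original question, I would use a nonpolar, in-frame covS deletion, confirm that CovR is still produced, and check that restoring covS alone restores biofilm.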